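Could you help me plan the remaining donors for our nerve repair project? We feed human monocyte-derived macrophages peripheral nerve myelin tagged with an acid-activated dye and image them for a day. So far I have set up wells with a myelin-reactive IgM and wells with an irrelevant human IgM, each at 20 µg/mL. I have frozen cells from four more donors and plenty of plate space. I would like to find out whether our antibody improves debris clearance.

The most valuable addition is a set of wells containing macrophages, myelin and antibody buffer on every plate. An irrelevant IgM can itself reduce uptake. Were it to halve the signal, an ineffective antibody would appear to double clearance. The evidence comes from microglia and a single control product, so check whether your macrophages behave this way.

1. Run antibody (T), irrelevant IgM (C) and buffer (V) in matched, preservative-free formulations. Add 80 µg/mL of each IgM, and provide complement with 0.5% serum that has not been heat-inactivated.
2. Collect images every two hours, subtract background and integrate over 24 hours.
3. Work out T/V, C/V and T/C for each donor. Build confidence intervals across donors on the log scale, convert back, and report all three.
4. Conclude that uptake improves only when the whole T/V interval exceeds 1. Attribute that improvement specifically to your antibody when T/C does too.

Should C/V move away from 1, test another irrelevant IgM. Confirm any gain by measuring a myelin protein in lysates from all three conditions.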